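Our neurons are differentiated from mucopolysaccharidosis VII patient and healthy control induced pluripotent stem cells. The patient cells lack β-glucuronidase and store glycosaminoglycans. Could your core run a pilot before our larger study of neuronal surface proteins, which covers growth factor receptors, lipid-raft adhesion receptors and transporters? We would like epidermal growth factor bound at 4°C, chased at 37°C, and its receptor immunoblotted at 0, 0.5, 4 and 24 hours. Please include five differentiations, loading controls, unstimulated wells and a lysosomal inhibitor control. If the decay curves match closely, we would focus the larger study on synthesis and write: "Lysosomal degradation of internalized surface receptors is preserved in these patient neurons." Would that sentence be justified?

I need to work out what matching curves would establish. Five differentiations address culture variability, loading controls cover unequal input, and unstimulated wells show whether receptor loss depends on ligand. If the inhibitor prevents that loss, I can reasonably call it lysosomal. Cold binding synchronizes uptake, and both genotypes get the same treatment.

I'm less sure about the sampling. Much of the decay could fall between 0.5 and 4 hours, and by 24 hours new synthesis could refill the pool. I'd expect to catch a major block but could miss a moderate delay. Extra time points would sharpen that, though even perfect curves would describe just one receptor.

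So can this receptor stand for the others? Once activated, the epidermal growth factor receptor is ubiquitinated and efficiently sorted into the internal vesicles of endosomes, and its full-length band disappears after the first proteolytic cuts. The larger study also includes raft adhesion receptors and transporters, whose turnover can depend on different uptake routes, repeated recycling and membrane lipid composition.

Could this disease affect those routes selectively? β-glucuronidase isn't a protease, so any protein degradation defect would be secondary, and I have no reason to expect it to be uniform. Glycosaminoglycan storage can bring secondary accumulation of gangliosides and cholesterol, the very lipids that organize rafts. Raft proteins could therefore linger in endosomal membranes while this receptor is destroyed on schedule. Adhesion proteins that bind or carry heparan sulfate could also be retained with the stored material. I don't know that either happens in these neurons, but none of the pilot's controls would detect it.

That affects the next decision. If the larger study looks only at synthesis, a protein that accumulates through slow clearance could be missed or misexplained, and the classes most at risk are ones it explicitly covers.

I wouldn't accept the general sentence. I'd run the pilot and, if the curves match, write: "Ligand-induced lysosomal degradation of the epidermal growth factor receptor was similar in patient and control neurons at the times sampled." I'd keep degradation in the larger study until a surface-label chase of a raft adhesion receptor and a transporter supports narrowing it to synthesis.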